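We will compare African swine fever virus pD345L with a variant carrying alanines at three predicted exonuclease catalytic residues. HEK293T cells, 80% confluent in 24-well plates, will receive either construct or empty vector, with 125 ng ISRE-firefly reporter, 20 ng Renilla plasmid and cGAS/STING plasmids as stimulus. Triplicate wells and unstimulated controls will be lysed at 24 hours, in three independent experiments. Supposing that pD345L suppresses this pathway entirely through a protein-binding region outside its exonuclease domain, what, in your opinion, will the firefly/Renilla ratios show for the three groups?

I'll begin with what drives the reporter. HEK293T cells have little cGAS or STING of their own, but supplying both lets the transfected DNA trigger the pathway. Activated IRF3 and secreted interferon then drive the ISRE, and 24 hours is enough for a strong signal.

Could an active exonuclease lower the readings by attacking the plasmids? That would make wild type look more suppressive than the variant. However, this kind of enzyme needs DNA ends, and the plasmids are mostly closed circles. Any general loss of template would also lower Renilla and largely cancel in the ratio. It would take substantial, selective loss to separate the constructs, which seems unlikely, though I would glance at the raw Renilla counts.

I also wonder whether three alanines could destabilise the protein. The variant would then suppress less simply because there was less of it. Replacing catalytic side chains usually preserves the fold, and the binding region lies outside that domain, so I don't expect a large effect. A Western blot would confirm comparable expression.

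I therefore expect stimulated empty-vector wells to give the highest firefly/Renilla ratio, roughly tenfold or more above unstimulated wells. Wild-type pD345L and the triple-alanine variant should both lower that ratio to about the same degree, probably without reaching baseline. Unstimulated ratios should be low and similar in all three groups. That pattern would show that these catalytic residues are dispensable for suppression, although it would not itself locate the binding region.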